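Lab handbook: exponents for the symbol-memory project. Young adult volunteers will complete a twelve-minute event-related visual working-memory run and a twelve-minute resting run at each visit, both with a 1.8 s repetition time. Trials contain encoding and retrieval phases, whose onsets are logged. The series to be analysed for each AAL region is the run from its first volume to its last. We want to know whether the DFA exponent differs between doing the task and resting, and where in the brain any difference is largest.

Most people would calculate an exponent for each run and compare task directly with rest. That is the correct analysis for this project.

Trouble arises in visual working-memory fMRI when short segments are cut at phase onsets and joined. Doing so generally raises the exponent above that of the intact task run, and most of the task-rest gap disappears when rest is also segmented and shuffled. A spliced series therefore cannot be set against an intact one to measure cognition. Here each series runs from the first volume to the last. The logged onsets play no part in building it, so there are no joins and the trials keep their original timing.

1. Average preprocessed BOLD within each AAL region. This reduces voxel noise and gives one series per region and run.
2. Subtract the series mean and form the cumulative sum. DFA measures how fluctuations in this profile grow with timescale.
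3. Divide the profile into windows of length s, once from the beginning and once from the end. Working from both ends uses the points left over when s does not divide the run evenly.
4. Fit and subtract a quadratic in each window, then take the root-mean-square residual across windows as F(s). Detrending keeps slow drift from dominating the estimate.
5. Repeat across window lengths and average F(s) across sessions for each region and condition. Averaging steadies the curve before fitting.
6. Fit log F(s) against log s over the same range for task and rest. The slope is the exponent, and a shared range makes both values describe the same timescales.
7. Model condition with regions as random effects and plot the regional differences. The model answers the overall question, and the plot shows where the effect is largest.

Report the whole-run task exponent against the whole-run resting exponent, globally and for each region.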